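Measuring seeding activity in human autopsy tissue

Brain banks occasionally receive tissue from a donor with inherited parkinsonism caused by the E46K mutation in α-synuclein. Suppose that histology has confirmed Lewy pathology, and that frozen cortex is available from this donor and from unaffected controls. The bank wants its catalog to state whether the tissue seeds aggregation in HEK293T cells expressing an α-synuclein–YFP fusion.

Matching the donor's mutation does not guarantee detection, perhaps because dividing cells outgrow slow aggregates. For E46K fibrils passaged in E46K mice, the remedy is full-length E46K,A53T α-synuclein–YFP, in which A53T accelerates aggregation. Patient seeds may behave differently, so test this double mutant alongside E46K, A53T and wild-type reporters. After about four days, divide total aggregate fluorescence by cell number, and choose the reporter that best separates affected cortex from its own control-brain background. Never catalog inclusion-bearing tissue as inactive on the strength of the matched reporter alone.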